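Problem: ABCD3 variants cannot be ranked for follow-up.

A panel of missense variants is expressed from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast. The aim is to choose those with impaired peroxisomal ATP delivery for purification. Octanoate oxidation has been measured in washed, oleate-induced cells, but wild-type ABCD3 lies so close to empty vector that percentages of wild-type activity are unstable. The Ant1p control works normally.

Such flat readings can arise when oleate-derived oleoyl-CoA occupies ABCD3, apparently competing with ATP. Ant1p does not reveal this interference. Regrow the whole panel overnight at 28°C in 2% ethanol medium without added fatty acids or Tween 80. The cells will still oxidize enough octanoate to assay. Once wild type clearly exceeds vector, score each variant as (variant − vector) / (wild type − vector), using only ethanol-grown rates. The evidence for ABCD3 rests on oxidation alone, so check wild type and shortlisted variants with a peroxisomal ATP sensor.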